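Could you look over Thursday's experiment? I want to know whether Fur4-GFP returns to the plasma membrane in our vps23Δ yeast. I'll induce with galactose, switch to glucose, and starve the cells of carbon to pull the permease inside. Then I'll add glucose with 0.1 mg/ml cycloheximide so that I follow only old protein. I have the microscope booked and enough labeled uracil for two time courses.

Run as written, this could label your strain unable to recycle when it recycles well. Cycloheximide prevents detectable Fur4 return even in vps37Δ, an ESCRT mutant that otherwise restores it to the surface within an hour.

Let promoter repression limit new synthesis. After about 90 minutes in galactose, chase in glucose for 20 minutes and take a baseline uptake reading. Starve for roughly an hour, until the fluorescent rim disappears. Then divide the culture between glucose alone and glucose with your cycloheximide dose. Collect images and uptake readings around 3, 10, 30 and 60 minutes, reporting 100 × uptake / baseline.

The drug-free half answers your question. If rim and uptake both come back there, that supports recycling. The treated half tests whether the block extends to vps23Δ, which you should not assume. Order enough label to add vps37Δ as a positive control, because wild type sends the permease to the vacuole.

If the drug does stop recovery, avoid concluding that recycling needs a newly made protein. The mechanism is unknown.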